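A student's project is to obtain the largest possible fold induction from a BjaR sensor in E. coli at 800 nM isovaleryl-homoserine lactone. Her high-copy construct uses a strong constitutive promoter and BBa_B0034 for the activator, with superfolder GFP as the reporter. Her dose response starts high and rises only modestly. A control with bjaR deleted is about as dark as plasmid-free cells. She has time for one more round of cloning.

Question 1: Why might generous activator expression be hurting her?

The dark knockout shows that the leak depends on BjaR. In large excess, BjaR activates transcription without ligand and can also lower induced output. Making far less can therefore improve both states.

Question 2: What should she build?

She should swap the activator's ribosome-binding site for BBa_B0033, nominally a hundred times weaker, and in parallel combine that site with an inefficient start codon. Reporter translation should stay strong. Leak may fall up to about tenfold with the swap, and output may rise, but these expectations rest on narrow evidence, so she should measure the original alongside.

Question 3: What will she give up, and how should she choose?

She will lose sensitivity first. She should fit corrected fluorescence per optical density against concentration c using S = b + (a − b)c^h/(EC50^h + c^h), obtaining baseline b, plateau a, midpoint EC50 and steepness h. The best construct has the highest S(800 nM)/b, a baseline detectable above autofluorescence, and EC50 × 19^(1/h) no greater than 800 nM.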